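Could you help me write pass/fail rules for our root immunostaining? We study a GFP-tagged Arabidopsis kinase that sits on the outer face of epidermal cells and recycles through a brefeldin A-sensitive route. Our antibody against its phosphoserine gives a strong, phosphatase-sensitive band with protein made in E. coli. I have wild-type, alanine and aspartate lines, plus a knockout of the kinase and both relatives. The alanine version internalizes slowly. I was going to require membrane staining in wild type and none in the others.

That rule could discard good runs. GFP reports all the kinase, but the antibody sees only the phosphorylated fraction. Slow alanine internalization suggests that this fraction is a transient internal pool, so bright membranes may stay unstained. Your band cannot predict staining, since kinases can leave bacteria already phosphorylated.

1. Blot wild-type, phosphatase-treated, alanine and aspartate proteins together. If aspartate is recognized while dephosphorylated and alanine forms are weak, try it as your detection control. Phosphatases cannot erase its epitope.
2. Stain every line with and without brefeldin A, starting at 10 µM for 30 minutes.
3. Measure intensity and GFP colocalization separately for membrane and interior. Aspartate staining at the membrane argues against poor penetration.
4. Set cutoffs from independent runs.

Once validated, pass runs where aspartate staining follows GFP, treated wild type gains internal GFP-associated signal, and treated knockout and alanine roots show no comparable gain. Fail those where established positives disappear or negatives resemble them.

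This approach rests on one antibody and overexpressed protein, so confirm it in your lines. The drug might also induce phosphorylation.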